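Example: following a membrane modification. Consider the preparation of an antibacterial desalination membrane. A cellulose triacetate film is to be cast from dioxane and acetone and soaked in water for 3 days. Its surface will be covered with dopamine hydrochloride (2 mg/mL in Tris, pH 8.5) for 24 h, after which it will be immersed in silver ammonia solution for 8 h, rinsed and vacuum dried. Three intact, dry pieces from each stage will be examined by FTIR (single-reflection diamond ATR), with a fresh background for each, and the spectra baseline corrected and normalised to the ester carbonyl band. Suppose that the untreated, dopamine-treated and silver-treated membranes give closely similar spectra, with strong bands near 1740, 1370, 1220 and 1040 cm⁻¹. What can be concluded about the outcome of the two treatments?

Your four bands all belong to cellulose triacetate: the ester carbonyl near 1740, the methyl bend near 1370, the acetate C–O stretch near 1220 and the backbone C–O stretch near 1040 cm⁻¹. The question is how much a successful coating would add to them.

Diamond ATR probes roughly one to two micrometres in this region, whereas a day in dopamine typically deposits a few tens of nanometres. The coating therefore occupies only a few percent of the sampled depth. Its aromatic and N–H bands around 1500 to 1620 cm⁻¹ are broad and weak beside the ester bands, and its O–H and N–H stretches overlap those of residual water and hydroxyl groups. Baseline correction can remove some of that broad signal, and normalising to the carbonyl makes the substrate bands match by construction. You would probably need a much thicker layer, or substantial deposition inside pores, for an obvious change.

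The silver step is even less visible. Metallic silver has no molecular vibrational bands in this range. It might shift the baseline or alter the already faint catechol signals, but neither would identify it. Had both treatments failed, you would see cellulose triacetate, and had both worked, you would see very nearly the same thing.

You can conclude that the underlying polymer is largely chemically intact, with no extensive deacetylation, provided the hydroxyl region and the 1040 to 1740 ratio are unchanged. You cannot conclude that either coating failed or succeeded, although this chemistry usually works. Look for brown-grey darkening after dopamine, then use XPS for nitrogen, which the bare polymer lacks, and for the Ag 3d doublet. SEM with EDS would show the silver distribution, and acid digestion followed by ICP would give its loading. Antibacterial activity needs its own assay.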